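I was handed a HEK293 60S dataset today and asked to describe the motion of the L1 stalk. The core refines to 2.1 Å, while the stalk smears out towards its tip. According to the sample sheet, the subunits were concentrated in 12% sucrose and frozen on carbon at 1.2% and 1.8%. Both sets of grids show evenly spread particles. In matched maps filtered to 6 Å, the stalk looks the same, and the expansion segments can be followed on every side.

Before treating a smear as motion, I need to consider whether the preparation produced it. That can happen when free subunits are washed out of sucrose, because the outside may become disordered while the core stays sharp. I would be suspicious if the sugar had been removed, especially with clumped particles or weak features gathered on one face.

These subunits had sucrose throughout, though, and raising it left the stalk unchanged. The rest of the periphery is in place. The L1 stalk is also known to move in intact particles, so I have no reason to request new grids and can analyse this as ordinary flexibility.

I will align the particles on the core, make a generous soft mask around the stalk and run focused classification without further alignment. Then I will refine each well-populated class, superimpose the cores and measure the stalk's rotation about its hinge. I will repeat the classification with different numbers of classes and report the range of positions that persists, leaving the tip unmodelled wherever its density is too weak.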